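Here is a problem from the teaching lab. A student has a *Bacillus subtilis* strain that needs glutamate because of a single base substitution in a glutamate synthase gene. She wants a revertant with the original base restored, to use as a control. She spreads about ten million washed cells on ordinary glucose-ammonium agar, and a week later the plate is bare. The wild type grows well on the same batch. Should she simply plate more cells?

Empty plates can mislead you when a pathway has been deleted and some inefficient substitute must take over. That substitute may need several times the usual ammonium, so you would raise the concentration first. But look at what she is selecting. Her revertant gets the native enzyme back, and the wild type shows that this agar suits that enzyme. Her obstacle is that one particular base change is very rare. So yes, she should grow several independent cultures, wash and concentrate them, and spread billions of cells across plates of the same recipe.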